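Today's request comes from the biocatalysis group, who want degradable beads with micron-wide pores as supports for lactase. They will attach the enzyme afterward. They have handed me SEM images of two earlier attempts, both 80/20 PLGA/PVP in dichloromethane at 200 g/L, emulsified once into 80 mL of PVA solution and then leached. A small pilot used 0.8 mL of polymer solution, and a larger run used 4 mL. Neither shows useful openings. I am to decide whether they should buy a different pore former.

A hasty verdict would blame PVP, reasoning that the beads failed at both low and high oil volumes and so volume cannot matter. But those attempts sit at 1% and 5% oil to water, on opposite sides of the range where I would expect success. Pores reach micron size at around 2–2.5% and dwindle from 3% onward. Even the cautious pilot misses, because the useful range lies beyond the roughly 1–1.5% of dichloromethane that water can dissolve.

My starting volume is 0.02 × 80 mL, or 1.6 mL. I will run it beside 1.2, 2.0 and 2.4 mL, since the evidence for the exact range is slight and their polymer or mixer may move it. Every batch gets the same stock solution, one minute at 10,000–13,000 rpm, overnight evaporation, freeze-drying and washing. Then I will check PVP removal by FTIR and measure openings on several beads by SEM.

I will not count on alkaline etching to salvage the old beads, as it does not reliably make up for a wrong ratio. The purchase can wait until I have seen the new images.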